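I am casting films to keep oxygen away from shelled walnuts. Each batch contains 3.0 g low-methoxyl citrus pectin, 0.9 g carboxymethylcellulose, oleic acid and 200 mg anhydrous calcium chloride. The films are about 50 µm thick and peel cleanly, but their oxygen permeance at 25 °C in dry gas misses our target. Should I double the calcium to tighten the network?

Keep your calcium dose and replace the chloride with 336 mg anhydrous calcium propionate, which supplies the same 1.8 mmol.

Calcium bridges pectin chains through ionized carboxyl groups. Chloride pulls a blend like yours down to about pH 3.5, pectin's pKa, where only half those groups are ionized. Doubling it leaves that problem in place and risks cracking. Propionate is weakly basic and brings the pH to around 4.8, where roughly 95% are ionized. That is probably why it lowers oxygen permeance.

Dissolve the salt in 25 mL water, add it gradually to the vigorously stirred polymers, and stir for 30 minutes at 75 °C. Cool, and confirm a pH of 4.4–5.0. The mixture will be more viscous, so use a 1.2 mm blade gap if it pours badly. Dry at 40 °C for 18 hours.

Results differ between laboratories, so cast your present recipe alongside. Test replicates of both at the walnuts' storage humidity, and compare permeance multiplied by thickness before adopting the change.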